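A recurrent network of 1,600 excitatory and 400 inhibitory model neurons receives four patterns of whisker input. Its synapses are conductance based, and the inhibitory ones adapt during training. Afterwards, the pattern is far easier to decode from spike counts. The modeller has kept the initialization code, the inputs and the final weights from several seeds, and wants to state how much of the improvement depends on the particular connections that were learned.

A quick analysis would shuffle the weights, see decoding collapse, and credit the whole gain to connectivity, although almost none of it may require connectivity. The way the weights arise shows why.

Inhibitory plasticity adds inhibition where cells fire too much. This raises average inhibition, which favours asynchronous irregular firing. It also spreads the weights, since heavily driven cells acquire larger ones. Shuffling keeps that spread but misallocates it, leaving some cells under-inhibited and probably destabilizing activity. The loss therefore mixes removed benefit with new damage. A fair control needs the new average without the misplaced spread.

To find that average, note that a spike delivers a charge of roughly peak conductance × decay time × driving force. The ratio of inhibition to excitation is then

g = (G_I × τ_I × |V_rest − V_I|)/(G_E × τ_E × |V_rest − V_E|),

where G is mean peak conductance including weights, τ is decay time, and V_I and V_E are reversal potentials.

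Because g is proportional to G_I, drawing fresh weights from the initial distribution and multiplying the inhibitory ones by g_trained/g_initial reproduces the final balance. Drawing from the learned distribution would bring the damage back.

Run this matched network on the same whisker inputs without plasticity. Compare its rates, interspike interval variability, pairwise correlations and leading principal component variance with the trained network's. If they disagree, sweep g and select on those statistics. Inspect a shuffle within connection types in the same way.

Now freeze all four networks, refit their readouts and score held-out trials. The total gain is trained − initial, so the fraction unexplained by balance is

F = (trained − matched)/(trained − initial).

Give its interval across seeds. Near zero, balance suffices. Clearly above zero, with comparable dynamics, it supports a role for learned structure. Shuffled accuracy below initial accuracy warns of damage. Evidence for near-complete recovery is narrow, so repeat with more similar whisker patterns.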